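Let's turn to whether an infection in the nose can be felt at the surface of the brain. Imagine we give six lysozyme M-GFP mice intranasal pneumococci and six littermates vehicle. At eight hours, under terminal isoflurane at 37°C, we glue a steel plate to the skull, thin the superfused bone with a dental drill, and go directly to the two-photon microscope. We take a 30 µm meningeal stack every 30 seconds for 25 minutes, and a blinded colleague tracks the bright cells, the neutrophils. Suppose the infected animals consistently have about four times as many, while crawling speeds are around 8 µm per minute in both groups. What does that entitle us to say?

Let's start with what else could put bright cells under our window. Drilling can inflame the meninges, and infected mice may have more circulating neutrophils ready to respond. But we cool the bone, treat both groups alike and image immediately, whereas substantial injury recruitment generally builds over an hour or more. To manufacture a fourfold difference, most of the cells would have to arrive during preparation, and we would expect counts to keep climbing steeply through the movie. That is unlikely to be the main explanation, and our first and last frames let us check.

We might also wonder about identity, since lysozyme M labels monocytes and macrophages too. Those are generally dimmer, and resident macrophages barely move, so bright cells crawling at this speed fit neutrophils well. They travel about 4 µm between stacks, less than a cell diameter, so we can track them reliably.

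We can therefore say that nasal pneumococcal infection produces about four times as many neutrophils in the imaged meninges at eight hours, with no evident change in crawling speed. In that sense, the infection is felt at the brain's surface. We haven't shown whether bacteria arrived there or signalled from a distance, nor whether the neutrophils' other functions changed.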